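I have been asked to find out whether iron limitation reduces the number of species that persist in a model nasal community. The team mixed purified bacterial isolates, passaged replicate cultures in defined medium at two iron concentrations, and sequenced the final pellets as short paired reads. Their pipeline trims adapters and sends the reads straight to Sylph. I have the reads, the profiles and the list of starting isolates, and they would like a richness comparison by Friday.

These are purified isolates in defined medium, so there is no host material, and the pipeline has no human alignment step.

That matters because nasal species counts from Sylph would normally send me to the host removal settings. In swabs dominated by human DNA, running Bowtie2 in very-sensitive-local mode on separate mates can remove roughly two-thirds of the detected species while hardly shifting overall composition. Short local matches may take away reads from rare bacteria, or the filter may clear human reads that supported false calls. With swabs, I would profile default and sensitive versions and test the conclusion under both.

Neither mechanism has anything to act on here. No host filter has discarded bacterial reads, and there is no human background to generate calls. Building two filtered versions would not help answer the question.

I will do the usual analysis. I will check that sequencing depths are comparable, match detections to the isolate list, and count species in each culture. Then I will compare the iron conditions with independent cultures as replicates and report the difference with its confidence interval.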